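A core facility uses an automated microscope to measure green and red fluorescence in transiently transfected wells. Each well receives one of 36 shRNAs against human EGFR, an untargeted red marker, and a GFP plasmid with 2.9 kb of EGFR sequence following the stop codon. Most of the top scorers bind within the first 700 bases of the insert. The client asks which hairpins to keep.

**1. How are these scores produced, and what besides potency affects them?**

A hairpin directs cleavage of the reporter RNA, which lowers GFP. With kilobases of insert, effective hairpins can leave substantial fluorescence, particularly when they cut far from GFP. Continued translation or altered folding might explain this. Either would act inside the cell, so a microscope would see it just as a cytometer does.

**2. What should the facility do before discarding anything?**

It should rebuild the target as separate, overlapping inserts of about 400–650 bp, each in sense orientation just after GFP's stop codon, and image every hairpin with the insert it matches. Each construct needs empty-vector and non-targeting wells. Knockdown is 100 × [1 − (G/G₀)/(R/R₀)], using background-subtracted green and red signals, with G₀ and R₀ from that construct's empty-vector wells.

**3. Could it adjust the old scores for distance instead?**

No. The trend is too scattered, and the sparse evidence does not disentangle distance, length and folding. It should remeasure, compare hairpins shared between overlaps, and verify the winners on native EGFR RNA.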